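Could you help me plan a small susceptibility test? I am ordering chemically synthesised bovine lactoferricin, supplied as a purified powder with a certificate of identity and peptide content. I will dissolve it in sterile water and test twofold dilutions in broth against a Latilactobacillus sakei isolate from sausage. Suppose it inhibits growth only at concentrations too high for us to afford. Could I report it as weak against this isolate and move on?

Most people would start with an ordinary minimum inhibitory concentration assay and take the answer at face value, and that is right here. Correct the stock concentration for the certified peptide content, confirm that the powder dissolves, and run the dilutions on three separate days. Include untreated cells, sterile broth and a known inhibitor. Record the lowest concentration that prevents visible growth.

A weak reading deserves more suspicion when the material is a pepsin digest of bovine lactoferrin. Against at least one L. sakei strain in broth, a digest stopped by heating is about twentyfold less potent than one stopped by raising the pH to 8.0. Such digests should be stopped by gradually adding 1 M NaOH instead of heating at 80 °C for 15 min.

Your peptide comes from chemical synthesis, so it has no pepsin digestion and no stopping step to change. If the controls behave and the required concentration is beyond your budget, report the peptide as weak against this isolate under your assay conditions and move on.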